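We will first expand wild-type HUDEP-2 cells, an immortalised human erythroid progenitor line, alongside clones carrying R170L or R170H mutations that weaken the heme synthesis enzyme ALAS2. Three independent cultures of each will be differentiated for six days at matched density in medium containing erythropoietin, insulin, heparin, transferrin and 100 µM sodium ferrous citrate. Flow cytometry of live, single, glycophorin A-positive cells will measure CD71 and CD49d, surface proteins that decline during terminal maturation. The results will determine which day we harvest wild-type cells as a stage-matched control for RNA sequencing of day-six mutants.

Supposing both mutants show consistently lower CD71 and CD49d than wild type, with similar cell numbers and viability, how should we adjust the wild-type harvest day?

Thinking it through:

Lower CD71 and CD49d would ordinarily suggest that the mutants are further along, calling for a later wild-type harvest. Before accepting that, I wonder whether the signals could fall through selective death or unequal crowding. Gating on live single cells, matched density and similar numbers and viability make both unlikely. A clonal quirk is possible, but agreement between two different mutations makes it less persuasive.

The harder question is whether these proteins still track stage when heme synthesis is impaired. CD71 is the transferrin receptor, and its production responds directly to iron. Weak ALAS2 makes less protoporphyrin, so less iron is consumed in making heme, while transferrin and 100 µM ferrous citrate keep supplying it. If cytosolic iron rises, iron regulatory proteins release the receptor's messenger RNA, which is then degraded. CD71 could thus fall without any advance in maturation. Mitochondria may trap much of the surplus, so I cannot be certain of that effect, but this medium favours it.

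CD49d is an integrin subunit outside that feedback loop, so its decline gives some support to real acceleration. Yet heme shortage also restrains translation through HRI and alters transcription through BACH1, while excess iron adds oxidative stress. Smaller cells, a familiar consequence of poor haemoglobin production, can also carry less of both proteins. The two markers could therefore fall together in cells that are at the same stage as wild type, or even behind it.

If I then chose older wild-type cells, I would risk creating the very stage mismatch the control should remove, and the sequencing would attribute it to ALAS2.

I would not move the harvest later on this result. I am fairly sure these markers alone cannot establish the direction of any shift. Keep day six provisionally, bank wild-type samples from days four through eight, and sequence the day that best matches the mutants on blinded cytospin scoring of nuclear size and chromatin condensation, disregarding haemoglobin-dependent cytoplasmic colour.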